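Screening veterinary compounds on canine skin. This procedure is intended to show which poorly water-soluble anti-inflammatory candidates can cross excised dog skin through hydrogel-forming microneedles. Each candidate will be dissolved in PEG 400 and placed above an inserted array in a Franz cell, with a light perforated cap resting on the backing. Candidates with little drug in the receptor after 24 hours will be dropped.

1. Check the cap before screening. Light, loose weights under PEG 400 can leave arrays displaced and unswollen, so a deliverable compound gives zeros in some cells. Dog skin with this cap needs its own test.
2. Insert arrays identically in several capped cells and several grid cells, so that only the restraint differs.
3. In each grid cell, fit a 0.5 mm steel spacer ring for swelling room and cover the array with a rigid steel grid. Try one 28 mm across and 0.5 mm thick, with about 60 mm² open to admit liquid. Clamp it between donor chamber and skin so that it cannot shift, then add 1 mL of formulation.
4. Confirm on dismantling, in this and every later run, that the needles are embedded. Repeat any cell with a loose array. Early escape and poor initial penetration would both make its zero useless for judging the compound.
5. Retain the cap if all its arrays stay embedded. Otherwise, screen with the grid if it retains more of them.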